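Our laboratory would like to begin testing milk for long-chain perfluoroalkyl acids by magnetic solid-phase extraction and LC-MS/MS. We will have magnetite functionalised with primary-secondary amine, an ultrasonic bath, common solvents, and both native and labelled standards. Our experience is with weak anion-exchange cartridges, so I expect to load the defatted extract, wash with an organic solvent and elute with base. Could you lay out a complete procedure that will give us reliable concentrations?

Change one thing from your cartridge routine: collect plain acetone as the eluate. Brief sonication in it releases long-chain PFAS from these particles without base. Acetonitrile and methanol, even acidified methanol, also release them, so a sonicated organic wash would carry analyte into your waste.

Keep fluoropolymers away from the samples, and work as follows.

1. Weigh 2 g of milk and add the labelled standards. Extract using 2 mL of water, 2 mL of acetonitrile with 0.1% formic acid, and 1 g of sodium chloride.
2. Spin it down, chill the supernatant for one hour at −20 °C, and filter off the fat.
3. Take 1 mL, dilute twentyfold in water, and set the pH to 6.
4. Add 20 mg of particles, vortex for 10 minutes and collect them magnetically. Resist using more, because 30–50 mg lowers recovery for about half the compounds. Exceeding 15 minutes lowers recovery too.
5. Sonicate the particles for 30 seconds in 2 mL of acetone, and save the liquid.
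6. With the particles removed, filter through 0.22 µm nylon, evaporate, and take up the residue in 200 µL of methanol.

Include blanks and spiked milk in every batch, expecting corrected recoveries of roughly 80–120%. This suits C8–C14 carboxylic and C6–C10 sulfonic acids, with weaker binding of the C6 sulfonate.

Those recoveries do not prove complete elution, because the labels compensate for losses. It is also unknown whether a rinse without sonication elutes PFAS. If you add a rinse or otherwise alter the sequence, keep all fractions, loading supernatant included, until you have run a spike and a blank with labels added only after collection. Compare each fraction with the spike multiplied by the share of extract loaded.

Should much be missing or unbound, trace that first. If another wash or a basic eluate contains much, analyse it as well. Otherwise, report from the acetone alone.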